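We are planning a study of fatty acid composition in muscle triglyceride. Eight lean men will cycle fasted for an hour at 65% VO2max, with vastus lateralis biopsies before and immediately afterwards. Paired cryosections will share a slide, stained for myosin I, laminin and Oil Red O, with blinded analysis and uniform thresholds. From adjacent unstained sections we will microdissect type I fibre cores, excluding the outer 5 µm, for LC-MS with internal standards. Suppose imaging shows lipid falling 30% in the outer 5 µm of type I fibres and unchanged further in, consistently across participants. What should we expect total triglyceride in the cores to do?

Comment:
It is tempting to carry the image straight over to the chemistry: we cut away the rim that changed, so the cores should stay flat. That requires Oil Red O area to track triglyceride mass equally well in both regions.

Staining drift is an unlikely explanation for the pattern, given shared slides, blinding and consistency across men. Rim contamination should also be minor, since imperfect cutting would carry over only a fraction of a 30% change. Re-esterification of plasma fatty acids could offset breakdown, but in working type I fibres, after a fast, we would expect oxidation to win.

What we can't dismiss is the lipid the stain misses. Interior droplets are often small, wedged between myofibrils beside mitochondria, and near the optical resolution limit. Oil Red O is applied in a solvent that can extract or merge small droplets, and a threshold discards faint ones. Those droplets have the most surface for lipases per unit of fat, so they may empty first while the larger, visible ones persist. Uniform thresholds preserve this blind spot in both biopsies. Detecting a fall among the clustered droplets beneath the membrane doesn't establish sensitivity deeper in, whereas extraction for LC-MS collects triglyceride regardless of droplet size.

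The fuel budget points the same way. In a fibre 80 µm across, the outer 5 µm is under a quarter of the area. Even allowing for its richer lipid content, a 30% loss there is only about a tenth of the fibre's store. That looks low for heavily recruited type I fibres after this ride, particularly as most of their ATP demand lies in the interior.

We should expect core triglyceride to fall, with about 20% as a rough planning figure. The direction is more likely than not, perhaps two chances in three, and biopsy variability could obscure it in eight men. We shouldn't treat the cores as an unchanged reference when interpreting fatty acid composition.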